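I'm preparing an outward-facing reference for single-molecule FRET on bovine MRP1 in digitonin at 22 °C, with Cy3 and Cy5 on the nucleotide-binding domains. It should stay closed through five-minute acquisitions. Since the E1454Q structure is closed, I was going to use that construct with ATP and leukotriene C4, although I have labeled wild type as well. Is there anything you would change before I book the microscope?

Yes, add vanadate-trapped wild type and an untrapped control. Expect your mutant to reopen after roughly half a minute, much like wild type. It recloses quickly enough to give a closed structure, but almost no molecules will last five minutes.

Give all three samples 5 mM Mg-ATP and 10 µM leukotriene C4, with 1 mM orthovanadate in the trapped wild type, and maintain these during imaging. Try a ten-to-twenty-minute preincubation. That interval is unvalidated, so wait until fresh fields show a constant high-FRET fraction.

Use 300 ms frames and weak illumination, then reduce exposure until the dyes survive beyond five minutes. You may miss brief openings. Report never-closing molecules separately and drop them from the kinetics.

Measure both closed occupancy and dwell time, because vanadate's ability to raise MRP1's occupancy does not establish persistence. Take k_bleach from irreversible losses and apply 1/τ_closed = 1/τ_observed − k_bleach. You need a lifetime clearly beyond the control's, and above about 430 seconds to keep half closed throughout. Failing that, use closed segments as your reference, censored at opening.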